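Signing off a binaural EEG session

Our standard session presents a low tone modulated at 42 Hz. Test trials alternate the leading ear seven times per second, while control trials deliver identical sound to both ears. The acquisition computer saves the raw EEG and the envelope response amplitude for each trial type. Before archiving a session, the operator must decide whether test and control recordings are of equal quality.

Regular phase alternation evokes a nonsinusoidal response whose sixth harmonic joins the envelope response at 42 Hz. This may raise test amplitudes, even though a lone phase change causes suppression.

1. Do not fail sessions on that mismatch alone, because clean recordings can show it.
2. Inspect 35 and 49 Hz. Test-only peaks comparable to the mismatch suggest overlap without proving it.
3. If they appear, assess quality from nonharmonic bins and artifact counts, which avoid the overlap.
4. Modulate future sessions at 84 Hz, where faded harmonics make the check safer.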